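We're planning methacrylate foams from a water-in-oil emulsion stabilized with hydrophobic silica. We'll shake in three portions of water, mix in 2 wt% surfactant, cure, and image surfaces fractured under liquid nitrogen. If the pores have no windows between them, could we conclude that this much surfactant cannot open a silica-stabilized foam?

The usual worry is that a blade has smeared the windows shut, but you are freeze-fracturing. I'm more interested in your second stabilizer arriving after all the interface has been made. A scarce latecomer may achieve little on a surface that is already firmly occupied.

Your droplets will be armoured with silica, which would probably keep much of the surfactant out, so you might reject an adequate dose. This can happen with coated hydroxyapatite, but results differ between labs, and for silica it is only a suspicion.

Try diluting the surfactant in an equal mass of your monomer and adding it just before the third water portion, which should give it fresh interface. Premixing it with the particles can prevent a stable emulsion altogether. Keep shaking, as a centrifugal mixer may fail with particles. Before judging the dose, compare addition at the start, before the last water and at the end, all at 2%, and look for windows in each batch that holds.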